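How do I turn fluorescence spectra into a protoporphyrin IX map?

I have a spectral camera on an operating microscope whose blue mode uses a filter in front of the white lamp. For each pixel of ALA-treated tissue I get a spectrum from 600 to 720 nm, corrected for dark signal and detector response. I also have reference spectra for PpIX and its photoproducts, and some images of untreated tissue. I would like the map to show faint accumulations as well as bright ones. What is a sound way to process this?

Best answer: Fit the references together with a straight background that is allowed to rise or fall:

F(λ) = a·PpIX(λ) + Σcₖ·Pₖ(λ) + b₀ + b₁(λ − 660)/60.

The Pₖ are your photoproducts. Require a and cₖ to be nonnegative, but leave b₀ and b₁ unbounded.

People often force the background downward because autofluorescence declines here. However, some lamp light gets through the filter and reflects off the tissue. It grows toward the red, can outweigh autofluorescence, and survives both of your corrections. A model that cannot follow it has larger residuals and probably underestimates faint PpIX. That bias is reasoned rather than measured, so check it by adding known signals to your untreated spectra and refitting.

For display, compute the covariance s²(AᵀA)⁻¹ from the residual variance s² and design matrix A. Take the 99.99% confidence half-width h for a, roughly 3.9 standard errors with many channels. Set opacity to max(0, 1 − h/a), or zero when a is zero. Detectability varies greatly with blood content, so a single cutoff serves poorly.

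Add curvature only if blank residuals show systematic structure.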